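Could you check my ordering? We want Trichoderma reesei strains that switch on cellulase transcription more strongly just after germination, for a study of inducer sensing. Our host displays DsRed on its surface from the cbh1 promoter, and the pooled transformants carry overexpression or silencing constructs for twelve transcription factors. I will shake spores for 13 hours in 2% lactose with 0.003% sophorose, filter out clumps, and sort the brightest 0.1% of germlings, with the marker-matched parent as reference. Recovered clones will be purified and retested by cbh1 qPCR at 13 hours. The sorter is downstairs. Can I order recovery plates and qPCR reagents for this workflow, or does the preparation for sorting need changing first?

The main issue is whether a germling can report cbh1 activity by 13 hours. DsRed must be made, exported and matured, so its signal lags transcription. Lactose alone is a slow inducer, but the preparation includes sophorose, which is potent at low concentrations, and there is no added glucose to repress the promoter. The lag also favours cells that switched on early, which is the phenotype sought. Longer growth would give more signal at the cost of tangled hyphae and a less relevant time point.

Physical sortability is the next concern. At this age the material should be mostly swollen spores and short germ tubes, and filtration removes the aggregates most likely to block the nozzle or masquerade as bright cells. It may lose some fast germinators, but recovering every useful transformant is not the aim. Because the reporter is anchored to the surface, signal should largely stay with the cell that made it.

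Brightness is admittedly an imperfect proxy. Larger germlings carry more reporter and autofluorescence, and a transcription factor could improve secretion without changing cbh1 transcription. The brightest 0.1% will therefore include some false positives. That would be serious if fluorescence were the final evidence, but qPCR of native cbh1 at the same age tests the desired property directly. The marker-matched parent supplies the appropriate baseline.

Mixed nuclei and co-sorted neighbours are dealt with by purifying clones before retesting. The trip downstairs is short relative to both the induction and the lifetime of DsRed, so it should not alter the ranking appreciably. None of these objections justifies a different preparation.

Order the recovery plates and qPCR reagents, and keep the sorting preparation as written. I am fairly confident it will enrich for stronger early cbh1 expression if such strains are in the pool, and your planned retest will identify the real ones.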